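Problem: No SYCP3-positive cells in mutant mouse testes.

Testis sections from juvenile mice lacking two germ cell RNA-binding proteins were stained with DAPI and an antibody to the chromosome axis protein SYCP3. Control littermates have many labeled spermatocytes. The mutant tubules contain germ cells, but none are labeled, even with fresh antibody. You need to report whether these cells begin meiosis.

The usual approach counts SYCP3-negative cells as premeiotic, which assumes that the mutant can still make SYCP3. Removing RNA regulators can erase a marker while the transition goes ahead. In C. elegans gld-1 gls-1 mutants, the axis protein HIM-3 is undetectable, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei reveal entry. That precedent rests on one worm allele combination, so test whether anything similar applies to your mice.

1. Confirm antibody access with a germ cell antigen such as DDX4, keeping control sections alongside. These checks validate the staining but cannot establish SYCP3 expression.
2. Examine the chromatin for leptotene or zygotene morphology.
3. Stain adjacent sections for an independent meiotic feature, such as DMC1 foci.
4. Score entry where morphology and the independent marker agree, even without SYCP3. Conclude that entry fails only when the other readouts are also negative.

Report the positive fraction and the markers used. Do not require pachytene cells or sperm, because cells can start meiosis without finishing it.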